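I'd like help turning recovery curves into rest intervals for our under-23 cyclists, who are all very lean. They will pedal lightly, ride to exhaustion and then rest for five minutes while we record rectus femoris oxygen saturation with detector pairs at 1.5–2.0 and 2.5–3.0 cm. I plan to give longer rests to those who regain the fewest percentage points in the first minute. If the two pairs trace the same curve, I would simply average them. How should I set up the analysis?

Start with the fall that precedes recovery, because the points a rider can regain depend on how far the reading went down. In lean athletes riding to exhaustion, rectus femoris saturation falls less in those with thicker fat over the muscle, even though your two pairs give similar values and similar falls. Your rule could label someone slow to recover simply because their measured fall was small.

Why would it be smaller? Probably the fat, which lies within the volume seen by both pairs, dilutes the muscle's change to a similar degree in each. It is also possible that riders with more fat truly desaturate less, owing to sex, fitness or the workload they reach. You don't have to settle that to proceed, because under either explanation you need thickness to interpret differences between riders.

1. Before the ride, use calipers to measure fat exactly where the probe will sit on each cyclist.

2. Standardize the ride and the resting posture. Averaging the pairs is reasonable, but it will keep any bias they share.

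3. Calculate the fall as light-pedalling saturation minus saturation at exhaustion. Calculate the rebound as saturation after one minute minus saturation at exhaustion.

4. Plot the falls against thickness, within sex and similar fitness as far as your squad permits, and put a confidence interval on the slope.

5. Make the same plot for the rebounds. The established pattern concerns the fall during exercise, so use this plot to see whether it carries into your recovery score.

6. If either measure shrinks with thickness, first try comparing riders of similar thickness or adjusting for it by regression. Check whether the same people still look slow. If both plots are flat, count that in your rule's favour only when the intervals are tight.

Bring the calipers to the first session, and assign the longer rests after you have seen who still lags with thickness accounted for.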